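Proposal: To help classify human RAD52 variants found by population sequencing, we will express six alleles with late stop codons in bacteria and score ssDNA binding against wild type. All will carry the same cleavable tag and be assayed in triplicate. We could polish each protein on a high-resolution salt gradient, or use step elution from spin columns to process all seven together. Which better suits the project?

Review: These scores will compress the behaviour of a multimeric protein into one number. If it has alternative assembled states, that number cannot distinguish a variant that works badly from one that more often adopts the weaker state during production.

Recombinant RAD52 can contain open rings and closed rings, the latter binding ssDNA some tenfold more weakly. Certain C-terminal deletions enrich closed rings, so your alleles might too. Step elution would probably pool the forms, which SDS-PAGE, intact mass and CD cannot distinguish. Because closure may be an overexpression artifact, you could label a harmless allele as damaging.

I recommend the gradient, particularly as the mixture is not seen in all labs and must be checked locally. Use a cation exchanger such as Resource S, in 25 mM HEPES pH 7.0 with reductant, over 0.2–0.6 M NaCl. Verify each variant's peaks by electron microscopy, expecting open rings to elute earlier. Where both forms occur, list the open fraction as its own result, and base the binding score on open rings compared with wild-type open rings at equal concentration.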